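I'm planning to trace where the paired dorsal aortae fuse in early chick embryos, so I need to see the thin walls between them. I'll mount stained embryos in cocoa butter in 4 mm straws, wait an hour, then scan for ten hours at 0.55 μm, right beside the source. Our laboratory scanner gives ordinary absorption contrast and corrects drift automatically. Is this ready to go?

Most people would worry about fat crystals cluttering the image, but with absorption contrast like yours, cocoa butter looks homogeneous even at this scale.

I'd pay more attention to how long and how close the sample sits by running hardware. Waiting lets an initial temperature difference fade, but it doesn't switch off incoming heat, and soft material can go on yielding to it. Automatic correction deals with displacement and leaves that distortion in the data.

Your vessel walls are single sheets of cells, which can blur or collapse in unshielded scans, probably because of radiant heat. If the partition between two aortae fades, you will read them as one vessel and overestimate how far fusion has progressed.

Before running, give the straw a jacket of reflective Mylar over the embryo. Start with a few snug layers, as the evidence is qualitative and there's no established optimum. Fasten it out of view, and turn the stage fully to see that nothing catches. After your hour's wait, take two projections at the same angle several minutes apart. If they show movement, add layers or increase the source distance before starting the scan.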